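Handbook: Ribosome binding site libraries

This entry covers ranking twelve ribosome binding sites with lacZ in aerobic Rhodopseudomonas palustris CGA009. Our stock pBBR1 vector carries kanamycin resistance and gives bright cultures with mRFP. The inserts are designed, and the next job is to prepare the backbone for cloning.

1. Default to gentamicin resistance, selecting at 300 µg/mL. Kanamycin maintains the mRFP vector but can leave lacZ versions below one copy per chromosome despite growth.
2. Time wild-type arrest with each drug, then plate drug-free for ten days. Selection should act quickly and irreversibly.
3. Pilot the exact lacZ construct, because evidence is limited and substitute reporters can hide failure.
4. Measure marker copies divided by dxs copies by qPCR on mid-exponential total DNA. Below one, maintenance is poor. Change markers before increasing the dose, which can slow growth.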